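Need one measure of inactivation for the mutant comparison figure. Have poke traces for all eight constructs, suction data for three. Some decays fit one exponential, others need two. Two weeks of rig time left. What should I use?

Use the fraction of peak current remaining at the end of a suction step, which needs no exponential fit. Cells relax under a stationary probe, so poke decay probably includes channels closing as force fades, and impaired mutants can look normal. This may not hold everywhere, so check by comparing both assays in your three constructs.

Spend the two weeks on suction for the other five, including any that look normal, aiming for 10 to 15 patches each across three transfections, with same-day wild type.

- Record cell-attached at minus 60 mV in a high potassium bath, with 500 ms steps, or match your existing protocol. Average three near-saturating pressures, typically minus 50 to minus 60 mmHg.
- Patches also adapt, so before calling a mutant normal, check that 500 ms at minus 20 mmHg reduces a subsequent test response as much as in wild type.
- Subtract the baseline and average over 2 ms around the time point.
- Plot one point per patch, with means and confidence intervals, beside normalised example traces.

Put the exponential fits and poke data in the supplement, without pooling the two assays. For pokes, take the fraction remaining 50 ms after the peak if wild-type tau is around 15 to 20 ms, or about 30 ms if faster, fixing that time beforehand. Use one holding potential and comparable stimuli, such as the sweep nearest half-maximal current. Exclude peaks below about 100 pA and large series resistance errors. Time to half decay is better if several mutants bunch near zero, provided every construct falls to half.

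If time runs short, prioritise the mutants your conclusion most depends on and label the eight-construct comparison "poke-evoked decay".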